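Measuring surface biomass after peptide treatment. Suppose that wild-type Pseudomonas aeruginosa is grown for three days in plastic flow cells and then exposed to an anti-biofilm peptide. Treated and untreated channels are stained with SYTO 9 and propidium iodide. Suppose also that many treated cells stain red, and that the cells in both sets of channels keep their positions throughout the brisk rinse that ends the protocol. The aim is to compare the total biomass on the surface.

Total surface biomass is measured by combining the green and red signals. This needs further thought when the visible material may not be attached. Mutants that cannot make (p)ppGpp, for example, can leave residual aggregates containing dead or filamentous cells, and these reportedly look loose. For such material, one watches for drift and images mutant and parent on either side of an identical flush.

Here the cells hold their positions through a brisk rinse, so their attachment is already established. Red staining does not contradict this. It indicates damaged membranes, and peptide-treated P. aeruginosa can stain as dead while still bound to the surface. Excluding red cells would confuse killing with removal.

The ordinary analysis therefore applies. Collect z-stacks with the same settings in all channels, threshold the two colours, and merge them so that each occupied voxel is counted once. Divide the occupied volume by the field area, and compare treated with untreated channels. Count the red cells in the total, and give the dead-staining fraction as a separate measure.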